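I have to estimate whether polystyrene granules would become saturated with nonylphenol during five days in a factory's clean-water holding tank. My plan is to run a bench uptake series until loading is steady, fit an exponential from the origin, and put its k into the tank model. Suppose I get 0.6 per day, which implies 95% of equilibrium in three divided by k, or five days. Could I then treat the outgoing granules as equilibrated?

I couldn't on that number alone. Organics commonly enter polystyrene quickly at first and then slowly, and a fit pinned to the origin blends those timescales. Its k is often double the fitted slow-phase constant and can be tenfold higher. My slow phase might be 0.3 or even 0.06 per day, leaving the granules still loading as they exit.

Before touching the tank model, I'll drop (0,0) and fit q = qe − (qe − q0)exp(−kt) with q0 free, qe being the plateau. A small q0 won't settle the matter, so I'll also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q(0) = 0, where r0 is the initial rate and τ the transient's relaxation time. I'll check the residuals early and late, and vary my starting guesses.

If k drops appreciably, I'll report both phases and calculate the five-day load from each complete refitted curve, so that the fast uptake is still counted. I'll compare those with my bench readings near day five, and treat the granules as equilibrated only if both put them near qe.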